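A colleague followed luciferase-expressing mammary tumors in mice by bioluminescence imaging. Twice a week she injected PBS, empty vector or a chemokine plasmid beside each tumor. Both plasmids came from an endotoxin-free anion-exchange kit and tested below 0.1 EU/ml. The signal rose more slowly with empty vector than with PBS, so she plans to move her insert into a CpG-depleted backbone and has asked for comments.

Curves like these can arise when a bacterial immunostimulant co-purifies with the plasmid and escapes the Limulus assay. A low endotoxin reading therefore does not implicate CpG motifs. Before recloning, she should repurify both plasmids with Triton X-114, using endotoxin-free reagents.

Equilibrate the detergent three times with ten volumes of TE, pH 8.0 (six hours at 4°C, then overnight at 37°C), keeping the bottom layer. Bring DNA to 0.8 mg/ml in TE and add sodium acetate, pH 5.2, to 0.3 M. Vortex with 0.03 volumes of detergent, ice for 15 minutes, and warm at 37°C for ten. Spin at 400 × g for two minutes at room temperature and collect the top phase. After three extractions, precipitate with 0.7 volumes of isopropanol, wash with cold 70% ethanol, and redissolve in TE.

The evidence is limited and the contaminant unidentified, so she should image mice given PBS, kit-only vector or extracted vector, matching batch, dose and supercoiled fraction. Extraction preserves the sequence, so a delay that vanishes points to contamination. One that persists justifies investigating the DNA.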